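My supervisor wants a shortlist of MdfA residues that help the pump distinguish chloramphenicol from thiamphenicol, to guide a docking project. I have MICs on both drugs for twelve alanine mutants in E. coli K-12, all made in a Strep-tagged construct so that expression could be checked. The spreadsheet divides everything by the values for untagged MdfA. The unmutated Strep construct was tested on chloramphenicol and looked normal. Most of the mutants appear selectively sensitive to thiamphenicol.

The unmutated Strep construct has no thiamphenicol MIC. A tag alone can lower resistance to one analogue while leaving the other intact, so it could explain the pattern these mutants share. Before naming residues, I will run untagged, Strep-tagged and pump-free strains together on both drugs. If the tagged strain keeps a wide margin over the pump-free one, I can still use it, dividing each mutant's MIC by the tagged value and reporting the tag's cost separately. Only selectivity that survives this comparison earns a place on the shortlist.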